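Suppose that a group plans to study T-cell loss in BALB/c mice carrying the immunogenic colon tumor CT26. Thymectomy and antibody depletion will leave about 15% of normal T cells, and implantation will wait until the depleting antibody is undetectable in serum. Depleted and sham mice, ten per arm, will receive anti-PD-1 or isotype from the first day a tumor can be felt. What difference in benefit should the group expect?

Lingering depleting antibody might kill responding cells, but the serum test takes care of that.

The prediction turns instead on how little the assay asks of the damaged system. Output often holds steady as reserves shrink, and falls only once demand exceeds what is left.

A newly palpable tumor may demand few T cells. With MC38 in C57BL/6 mice, tumors this small can respond to anti-PD-1 despite severe depletion. For CT26 this is only a suspicion, but the group could see similar benefit in both hosts and overlook a defect that matters against established disease.

To settle it, the group should pilot antibody against isotype in both hosts across several starting sizes, including 100–200 mm³. A gap that opens only at larger sizes would show that early treatment masks the defect. No size can simply be borrowed, as even MC38 behaves differently between laboratories.

If larger tumors fail to respond even in shams, prior chemoradiotherapy is worth testing. In MC38 at 100–150 mm³, 12 Gy locally with 4 mg/kg cisplatin, followed by anti-PD-1 two, five and eight days later, can reveal an antibody benefit that severely lymphopenic mice lack. For CT26, those doses are starting points, to be checked for tolerability and adjusted until shams show a temporary growth delay that anti-PD-1 clearly extends.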